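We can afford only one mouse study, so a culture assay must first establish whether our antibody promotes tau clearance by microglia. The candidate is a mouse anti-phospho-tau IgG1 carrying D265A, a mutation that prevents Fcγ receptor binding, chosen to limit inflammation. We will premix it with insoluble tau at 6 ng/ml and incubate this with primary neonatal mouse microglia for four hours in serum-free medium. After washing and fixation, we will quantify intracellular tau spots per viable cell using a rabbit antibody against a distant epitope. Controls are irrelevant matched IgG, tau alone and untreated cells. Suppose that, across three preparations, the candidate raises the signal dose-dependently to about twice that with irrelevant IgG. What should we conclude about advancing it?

A reproducible, dose-dependent doubling across three preparations is unlikely to be noise, and counting per viable cell makes simple differences in survival a poor explanation. Competition between the antibodies is also of little concern. The detection epitope is distant, and masking would tend to lower the signal, whereas here it rises.

What produces the rise is less clear. Antibodies ordinarily promote microglial uptake by engaging Fcγ receptors, which D265A prevents. Serum-free medium supplies no complement, so that alternative is limited to whatever the cells secrete. The candidate still has two binding arms, however, and can cross-link insoluble tau during premixing. Larger clusters settle faster onto cells and are more likely to exceed the brightness threshold for a spot. Irrelevant IgG cannot cross-link tau, so it does not control for this effect, which could also be dose-dependent. Uptake through other receptors remains possible, but improved settling in a dish would say little about the brain.

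Even if every spot is truly inside a cell, the amount present at four hours is what entered minus what was degraded or released. Doubling entry could double the signal, but so could slowing disposal, for example if antibody coating shielded tau from proteases. These explanations have opposite implications for treatment, and one fixed time point cannot separate them. The distinction matters because microglia can release undegraded tau that is still able to seed aggregation.

The result would thus show greater tau accumulation in microglia, with a considerable risk that clearance has not improved, and the candidate should not yet receive the only mouse study. The deciding experiment is to load cells, wash them, and follow total tau in cells plus medium over roughly two days, using a sensitive denaturing assay unaffected by clustering or bound antibody. The same antibody with an intact Fc should be included to show that the system can detect enhanced clearance. Advancement is warranted only if more tau is destroyed with the candidate than with irrelevant IgG.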